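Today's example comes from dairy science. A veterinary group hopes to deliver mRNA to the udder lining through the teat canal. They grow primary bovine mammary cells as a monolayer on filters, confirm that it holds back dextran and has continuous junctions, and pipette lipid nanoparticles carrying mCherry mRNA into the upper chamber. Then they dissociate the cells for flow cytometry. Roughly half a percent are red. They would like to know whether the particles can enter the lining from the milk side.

Half a percent is small enough for a few stray cells to explain it all. Primary cultures can have unpolarized cells perched on the sheet, and barrier tests still pass because the layer underneath is sealed. Suppose two cells in a hundred are perched there and a quarter of them turn red. There is your half percent, without any delivery to the lining.

The cytometer cannot tell you where a cell lived, and scoring the uppermost cells under a microscope enriches for the strays. Instead, fix the intact filter, label nuclei, ZO-1 and cell borders, and collect confocal slices at most a micron apart. Outline the sheet with the red channel off. Now view every red cell from the side, in both XZ and YZ. Does it join its neighbors' junctional belt, or rest above it? Keep two counts, and divide the integrated positives by all integrated cells.

Be careful with your verdict, though. Nanoparticles may truly enter apically, and a cell can be pushed out afterward. Before you say "artifact," look for red cells within the sheet at earlier times, for shed ones in apical washes, and for more perched cells than untreated filters carry.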